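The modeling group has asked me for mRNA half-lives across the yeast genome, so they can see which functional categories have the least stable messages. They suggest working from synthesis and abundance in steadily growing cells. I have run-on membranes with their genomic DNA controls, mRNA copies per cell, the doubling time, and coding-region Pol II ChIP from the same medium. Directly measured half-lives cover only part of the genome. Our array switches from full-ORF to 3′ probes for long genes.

The decay constant is k = rate/copies − ln2/doubling time, and half-life is ln2/k. An inflated rate therefore makes a message look unstable. That worries me because run-on signal, even relative to genomic DNA, slopes downward with gene length more than polymerase occupancy does. Categories rich in short genes could appear to turn over quickly for technical reasons. Aligning the two probe sets at their boundary would leave that slope intact, so I have to remove the excess within each set.

First, I form run-on/genomic DNA ratios membrane by membrane, normalize them, and average replicates, with no further division by length. I log2-transform these and the ChIP values and standardize each over the genes they share, keeping the run-on mean m and standard deviation s.

Next comes the part that matters most. Within each probe design, I smooth each assay's z-scores against ORF length by lowess, using a 20% span or wider if ragged. I call the run-on curve minus the ChIP curve b(L). Working with curves lets each gene keep its own departure from the trend. The fold distortion is 2^(b × s), and if that stays near one I can leave the data alone. Otherwise, each relative rate becomes 2^[(z − b) × s + m], where z is its run-on score.

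I then confirm that the remaining trend matches ChIP across the probe boundary, and see whether Spearman correlations with independent occupancy and H3K36me3 improve. Only one yeast platform supports this approach, so those checks matter.

Finally, I calculate copies × ln2 × (1/half-life + 1/doubling time) wherever measured half-lives exist, scale my rates against roughly the 2,000 highest, and solve for k. Scaling cannot repair the length problem, since it changes no ranks. The modelers should know that these estimates assume a real ChIP trend and uniform elongation speed, and that double-stranded probes also collect antisense signal.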